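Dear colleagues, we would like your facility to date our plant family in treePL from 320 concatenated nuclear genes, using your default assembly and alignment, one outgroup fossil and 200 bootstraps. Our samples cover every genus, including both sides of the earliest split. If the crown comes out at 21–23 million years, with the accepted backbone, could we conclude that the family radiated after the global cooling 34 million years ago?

Thank you for the request. Reviewers often suspect that a young crown reflects missing lineages, but your sampling spans the earliest split.

Our concern is that the replicates would all be drawn after the data had been processed in one way. Repeats with a common origin can agree closely while sharing a large error. Simulations of cyclic peptides do this when every run is stuck behind the same energy barrier and returns the same wrong shape.

Here the common origin is our default pipeline. Your age depends roughly on the crown's depth relative to the fossil node's, and processing probably alters that ratio through divergent outgroups or incomplete samples. The interval would leave this out, and could put the radiation confidently on the wrong side of the cooling.

So that result would not suffice, even with the accepted backbone. Reassembly with codon-aware alignment can make a crown some 60–75% older, enough to cross your boundary, and stricter filtering can make one younger. Those figures rest on one family and are not correction factors. Please request both standard and codon-aware alignments, each filtered at 15%, 50% and 80% of genes per sample. We will re-estimate branch lengths, cross-validate smoothing and date each with the same fossil, then vary the calibration and clock model on the preferred and extreme versions. Report the whole range, and make your claim only if it stays below 34.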